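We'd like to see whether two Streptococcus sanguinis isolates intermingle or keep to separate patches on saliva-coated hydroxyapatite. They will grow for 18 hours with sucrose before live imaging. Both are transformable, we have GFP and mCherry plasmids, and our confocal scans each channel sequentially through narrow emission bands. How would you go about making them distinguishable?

Most people would ask about bleed-through, but sequential scanning with narrow bands should separate those colors well.

I'm more concerned that identifying the cells means modifying them. Whenever each group receives a different modification, its effects become inseparable from the group's own behavior, and a modification that is harmless in one background may not be in another.

Here, if either plasmid made its host clump, you would see separate patches and might conclude that the isolates exclude each other. In the related S. mutans, an mCherry construct can cause one clinical isolate to aggregate without changing another. The evidence is thin and the cause unknown, so for your species this is only a suspicion.

To settle it, put each reporter into each isolate before assigning colors. Grow the four strains separately beside both unlabeled parents in three independent experiments. Using a common, spectrally separate counterstain, take at least five stacks per disc and compare coverage, thickness and aggregate size. Growth curves and crystal violet cannot substitute, since the same amount of biofilm can be arranged very differently.

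Drop any strain that consistently differs from its parent by more than the replicates vary, and mix a green and red pair from those remaining. If all four pass, grow both color assignments. A real pattern should stay with the isolates when their colors are exchanged.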